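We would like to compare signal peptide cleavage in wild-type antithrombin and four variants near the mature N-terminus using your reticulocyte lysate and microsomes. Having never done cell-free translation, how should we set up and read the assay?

Translate each construct with and without microsomes, then deglycosylate before comparing, because antithrombin's glycans mask the loss of its 32-residue signal peptide.

For each 25 µL reaction, combine 17.5 µL lysate, methionine-free amino acids, about 10 µCi of sulphur-35 methionine, RNase inhibitor and 0.5 µg capped RNA (or plasmid, for a coupled kit). Add microsomes at the start and incubate at 30°C for 60 to 90 minutes. Titrate 0.5 to 2 µL with wild type first, as excess inhibits translation, and freeze them in single-use aliquots. Include a no-template reaction and a cleavage control such as preprolactin.

Pellet the membranes through a sucrose cushion, treat half with Endo H, run a long 10% gel and phosphorimage. Expect precursor near 52 kDa, glycosylated protein around 56 to 60 kDa, and cleaved, deglycosylated protein near 49 kDa.

A precursor-sized band after Endo H could be uncleaved or never imported. To distinguish these, first digest an aliquot with 0.1 mg/mL proteinase K for 30 minutes on ice, with and without Triton, and stop with PMSF. Imported protein survives only without detergent.

Report cleaved over total protected signal from three independent runs, correcting for methionines lost with the signal peptide. A cleavage site shifted by a few residues needs mass spectrometry, usually on protein expressed in cells.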